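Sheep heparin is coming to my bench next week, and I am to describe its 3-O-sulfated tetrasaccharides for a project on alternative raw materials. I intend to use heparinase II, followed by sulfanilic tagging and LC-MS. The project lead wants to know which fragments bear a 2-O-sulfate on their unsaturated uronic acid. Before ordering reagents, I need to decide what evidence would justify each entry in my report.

Above all, I must treat an aliquot with Δ4,5 2-O-sulfatase, using 20 milliunits for 24 hours at room temperature and pH 7.0. Resistance to Δ4,5-glycuronidase won't justify an entry, since sulfanilic-tagged 3-O-sulfated tetrasaccharides from bovine mucosa frequently resist without any terminal 2-O-sulfate. That behavior is unproven for sheep, but sulfatase is still my starting point, with a known 2-O-sulfated fragment to verify activity. My criterion for reporting the sulfate will be conversion to a species 80 Da lighter, judged against an untreated LC-MS run.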